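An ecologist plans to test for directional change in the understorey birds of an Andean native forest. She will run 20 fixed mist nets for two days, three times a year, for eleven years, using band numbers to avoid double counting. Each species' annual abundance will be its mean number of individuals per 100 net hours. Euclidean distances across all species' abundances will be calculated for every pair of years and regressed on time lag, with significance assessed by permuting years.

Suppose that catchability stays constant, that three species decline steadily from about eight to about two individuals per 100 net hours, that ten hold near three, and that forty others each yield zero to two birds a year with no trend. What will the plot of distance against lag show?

Time-lag analysis suits community series such as permanent vegetation plots, where effort is comparable and abundances are measured well enough for real change to exceed sampling noise. Euclidean distance also gives most weight to large absolute changes. Mist-net data are sparse counts, so the question is whether hers meet those conditions.

The forty rare species might seem likely to swamp the trend with their erratic appearances. At roughly eight hours a day, though, she has about 1,000 net hours a year, so zero to two birds means only 0 to 0.2 per 100 net hours. Together they add roughly 0.5 to the squared distance between two years. The three declining species add 3 × 6², or 108, between the first and last years. The rare species could compete if she standardised each species to equal variance or used presence and absence, but she is doing neither.

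Counting noise in the commoner species is larger. The ten stable species each yield about 30 birds a year, and the decliners fall from about 80 to 20. Assuming Poisson variation, all species together contribute roughly 10 to each squared distance, giving a noise floor near three. That variance would have to be around ten times greater to rival the full decline, which is unlikely with constant catchability and stable background populations. The 55 pairwise distances share years, but permuting whole years accounts for that dependence.

The plot should show a clear rise, from roughly 3 at a one-year lag to 6 at five years and 11 at ten years. It will be slightly flattened at short lags by the noise floor and nearly straight thereafter, with a slope of roughly 0.8 per year that should be comfortably significant. She can read that as directional change, and the individual species' trends will show that the three declines drive it.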